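When older people with less of a synaptic protein in their spinal fluid also have worse-looking white matter scans, it is tempting to declare a biological link. Yet enlarged fluid cavities in the brain may both dilute the protein and contaminate the images. Cavity size could be inflating the association, though this remains unproven.

Brain activity maps offer a firmer example. Smoothing that stops at anatomical boundaries averages fewer image points than ordinary smoothing of the same width. If the accuracy score punishes blur, the anatomical method can win just by smoothing less. In each case, an unadvertised quantity moves the measurement, and the favoured explanation takes the credit.

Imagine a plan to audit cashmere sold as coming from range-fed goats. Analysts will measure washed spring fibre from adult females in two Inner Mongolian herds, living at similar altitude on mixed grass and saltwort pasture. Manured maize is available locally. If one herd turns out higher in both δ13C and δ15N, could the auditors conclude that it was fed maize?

Nitrogen-15 is meant to reveal manure, but the carbon shows that the herds also eat different amounts of C4 plants, a photosynthetic group that includes both maize and wild saltwort. Like cavity size, that intake could shift two measurements together, and an honest herder could be accused.

Wild C4 herbs in northern China's dry grassland can exceed neighbouring C3 herbs in δ15N by around 2.3‰, or roughly 1–5‰ according to species. Laboratories disagree about how widely this holds, so for these goats it needs testing. Auditors should sample both plant types on the same unmanured ground, weight them by the goats' diet, and multiply the offset by the herds' difference in C4 share. At 2.3‰, an extra 30 percentage points explains about 0.7‰. They should subtract that amount, carry its uncertainty through, and pursue manured feed only if a clear excess survives.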